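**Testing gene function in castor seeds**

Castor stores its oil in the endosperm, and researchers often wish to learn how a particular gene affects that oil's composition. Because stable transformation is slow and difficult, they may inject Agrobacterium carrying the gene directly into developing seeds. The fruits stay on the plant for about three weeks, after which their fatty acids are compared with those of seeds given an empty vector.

Success depends chiefly on seed age. Early treatment would in principle expose the whole period of oil accumulation to the gene. In practice, injection 20–30 days after pollination causes almost every seed to abort before harvest. Around day 50, survival is better, but drying has begun and little synthesis remains. The working compromise is about day 40, the stage of most rapid oil deposition.

At that age, about 300 µL of dilute suspension (optical density 0.2) is delivered into the endosperm, with a second opening made to release pressure. Some 50–60% of fruits will nevertheless be lost, and the design must allow for this:

Fruits to inject = fruits required / (surviving fraction × fraction of survivors expressing).

Survivors are collected after 20 days, checked for expression, and compared with controls treated at the same age. Previously stored oil makes any change appear smaller.

Support for this schedule is narrow, and development varies with cultivar and temperature. It can be checked locally by treating fruits at 35, 40 and 45 days and following each group to harvest.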